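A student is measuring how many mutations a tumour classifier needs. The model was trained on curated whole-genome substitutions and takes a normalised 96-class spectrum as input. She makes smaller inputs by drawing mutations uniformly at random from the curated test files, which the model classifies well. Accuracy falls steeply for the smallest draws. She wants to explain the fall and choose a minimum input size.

Begin with how a spectrum arises. Let p be a tumour's curated class proportions. If added false calls with proportions a make up a fraction f of the input, the expected spectrum is q = (1 − f)p + fa.

The bias is therefore f(a − p). In unfiltered calls, a can be concentrated in one sequence context across tumours, and removing that one artefact may restore most of the lost accuracy.

Here every mutation is drawn uniformly from curated files. Nothing has been added, so f = 0 and q = p. There is no new artefact to search for, and ordinary sampling analysis applies.

Drawing n of N mutations without replacement gives class i a proportion with variance [pᵢ(1 − pᵢ)/n] × [(N − n)/(N − 1)]. When n is much smaller than N, quartering n roughly doubles the standard error, making similar tumour types harder to distinguish.

She should repeat the draws at each size, plot mean accuracy with its uncertainty, and choose the smallest size that reliably meets her target.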